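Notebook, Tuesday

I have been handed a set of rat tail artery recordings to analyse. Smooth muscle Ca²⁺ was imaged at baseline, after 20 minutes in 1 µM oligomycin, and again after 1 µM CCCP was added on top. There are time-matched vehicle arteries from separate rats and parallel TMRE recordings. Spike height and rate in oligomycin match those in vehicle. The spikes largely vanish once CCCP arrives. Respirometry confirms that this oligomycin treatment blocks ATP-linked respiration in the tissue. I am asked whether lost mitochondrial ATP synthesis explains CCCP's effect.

Normally I would use oligomycin as the control for ATP loss, and the weakness is that it can inhibit oscillations for another reason. Blocking the synthase leaves the respiratory chain reduced, which can raise reactive oxygen species (ROS) enough to suppress spiking. When both drugs inhibit, I therefore need to try each with a mitochondrial antioxidant and measure ROS before blaming ATP.

Here, though, the cells spike normally in oligomycin. There is no inhibition to misattribute and nothing in that period for an antioxidant to rescue. I can read the control in the ordinary way.

1. I will fit an asymmetric least squares baseline to every cell's F/F₀ trace and divide by it, separating spikes from sustained influx.
2. I will extract amplitude, frequency and the slow plateau for all three periods. A steady plateau would count against CCCP simply reducing Ca²⁺ entry.
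3. For each addition, I will calculate 1 − after/before against the preceding period, then average to one value per rat.
4. I will compare treated and vehicle rats with Welch's test and give confidence intervals, so that readers can see how small any oligomycin effect is.
5. I will check that the TMRE recordings show depolarization only after CCCP.

CCCP can also consume ATP by driving the synthase backwards, but oligomycin was already present and blocks that too. Provided the TMRE looks right, I will report that lost mitochondrial ATP synthesis is an unlikely explanation and that CCCP probably acts through depolarization. Reduced Ca²⁺ uptake near IP₃ receptors is plausible, although these recordings do not measure it.

Oligomycin's effects differ from lab to lab, so whoever repeats this in another preparation should check the oligomycin period afresh. For these arteries, I am going ahead with the standard analysis.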